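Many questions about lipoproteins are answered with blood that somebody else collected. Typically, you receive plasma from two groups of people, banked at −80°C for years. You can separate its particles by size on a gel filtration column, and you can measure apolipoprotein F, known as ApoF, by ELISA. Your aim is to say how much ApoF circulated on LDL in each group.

Most people would collect the LDL fractions and assay those, perhaps after confirming that an overnight freeze does no harm. That test will pass, because the change takes months. Expect roughly a fifth of LDL's ApoF to leave within half a year, and most of it after long storage. Real differences then shrink toward nothing.

Where does it go? It turns up as a new peak around 96 kDa. Meanwhile, the 470 kDa complex associated with HDL seems to keep its share, which points to LDL as the source.

So measure every fraction, starting ahead of LDL and finishing beyond albumin. Mark off the three peaks at their valleys, and add up concentration times volume in each. **Then count the LDL peak and the 96 kDa peak together**, and divide by the plasma volume you loaded.

Call the answer a reconstruction, since support comes from a single laboratory, and compare samples of similar age. Check that all three peaks account for about nine tenths or more of whole-plasma ApoF, and that fresh plasma lacks the new one.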